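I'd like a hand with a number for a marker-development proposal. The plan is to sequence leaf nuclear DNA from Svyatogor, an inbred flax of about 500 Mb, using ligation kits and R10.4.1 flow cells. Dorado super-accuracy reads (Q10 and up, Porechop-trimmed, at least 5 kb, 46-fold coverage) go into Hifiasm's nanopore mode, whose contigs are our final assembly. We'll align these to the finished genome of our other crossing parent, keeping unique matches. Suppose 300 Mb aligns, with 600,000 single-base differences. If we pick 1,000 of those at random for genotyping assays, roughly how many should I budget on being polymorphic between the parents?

Your 600,000 differences amount to one per 500 aligned bases, which is plausible for two flax varieties. The question is how many false ones could join them between the leaf and the variant list.

An inbred plant supplies essentially one haplotype, and the ligation prep reads native DNA without PCR errors. Methylation does travel with that DNA into the pore and can cause recurrent miscalls. Filtering and trimming discard poor reads, short fragments and adapters, and Hifiasm's correction at 46-fold coverage removes nearly all random errors. Systematic ones can survive into your unpolished contigs, but many are homopolymer indels, which drop out if you count only substitutions. At a rough consensus error rate of one per 100,000 bases, you would have 3,000 errors, or 0.5% of the list. Even one per 10,000, all of them substitutions, gives only 5%. Losing a fifth of your markers would take one error per 2,500 bases, far worse than these data should deliver. The other parent's finished genome should add little.

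At alignment, a duplicated segment could pair with the wrong copy and turn paralogous differences into apparent alleles. Flax is an ancient polyploid, but those old copies are generally distinguishable, and keeping unique matches leaves most troublesome repeats in the excluded 200 Mb. Recent duplications should contribute a small remainder. Finally, the sequenced plants stand in for your actual parents, so residual heterozygosity could cost a few sites, though only a few if they come from the same inbred stocks.

I would budget on about 950 of the 1,000 being truly polymorphic, with the real figure quite possibly nearer 980 or 990. Extra polishing is not needed to justify that. Allow separately for assays that fail to design or cluster, roughly 10 to 20% depending on platform, which leaves about 750 to 850 working markers.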